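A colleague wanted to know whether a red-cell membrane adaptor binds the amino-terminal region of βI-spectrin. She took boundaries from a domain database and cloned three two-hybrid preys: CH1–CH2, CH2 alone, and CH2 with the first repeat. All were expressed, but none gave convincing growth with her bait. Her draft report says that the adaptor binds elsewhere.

That conclusion is premature. All three preys carry the first helix of CH2, which can inhibit β-spectrin binding, so their failures may share one cause. Dropping CH1 leaves this helix in place. She should locate it by alignment and start a fourth prey immediately after it, continuing through the linker and first repeat, as in mouse βII 185–411. She should then titrate 3-aminotriazole from 0 to 200 mM beside the otherwise identical helix-containing prey. Stronger growth would suggest masking, provided bait point mutants and similarly truncated paralogues show that the signal is specific.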